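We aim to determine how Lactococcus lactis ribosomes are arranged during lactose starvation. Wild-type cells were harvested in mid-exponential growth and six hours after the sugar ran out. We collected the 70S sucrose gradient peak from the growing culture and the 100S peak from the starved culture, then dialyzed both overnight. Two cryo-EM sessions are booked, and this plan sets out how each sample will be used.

Both samples will be treated as possible dimer sources. This species has long-form hibernation promoting factor (HPF), itself a dimer, so a ribosome carrying it can sediment at 70S and probably capture a vacant partner afterward. Calling the 70S sample background would therefore discount real dimers. We will screen both dialyzed samples, hand-count dimers (D) and monomers (M), and report 2D/(2D+M) as the fraction of ribosomes paired on each grid. Pairs with a reproducible 30S–30S contact will be kept from either source. Any dimer-free control will come from an HPF deletion strain.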